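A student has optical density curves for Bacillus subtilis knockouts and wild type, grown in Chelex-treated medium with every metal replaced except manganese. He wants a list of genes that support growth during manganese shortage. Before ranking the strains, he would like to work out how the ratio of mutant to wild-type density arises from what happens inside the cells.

Suppose growth requires enzyme activity A = aM + bF, where M and F are available manganese and iron, and a mutation lowers M. When bF alone meets the requirement, both strains grow equally and the ratio is one. This substitution model is unproven, but 1 µM iron can mask a defect.

Exposing M therefore requires small F. Preculture and screen without manganese, iron or zinc, then restore each separately at 1 µM. Keep ratios below one that manganese corrects, even if iron does too. Because three metals are now scarce, confirm independently that the defect worsens without manganese importers, relative to the importer-deficient parent.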